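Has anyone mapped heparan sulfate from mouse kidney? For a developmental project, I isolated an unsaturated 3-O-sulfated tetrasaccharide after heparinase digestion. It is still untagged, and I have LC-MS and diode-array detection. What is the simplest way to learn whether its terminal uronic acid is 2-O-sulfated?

The common instinct is to try Δ4,5-glycuronidase, but such tetrasaccharides can resist without any 2-O-sulfate, so only cleavage is informative. Use Δ4,5 2-O-sulfatase and compare with an untreated portion. Conversion to a product 79.96 Da lighter, with altered retention, indicates the sulfate. Also compare your compound's spectrum with both kinds of reference under the same conditions, since this sulfate lowers the maximum near 232 nm by about 2 nm. Trust the call when both agree. Experience here comes from heparin, so verify an important kidney structure against a standard.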